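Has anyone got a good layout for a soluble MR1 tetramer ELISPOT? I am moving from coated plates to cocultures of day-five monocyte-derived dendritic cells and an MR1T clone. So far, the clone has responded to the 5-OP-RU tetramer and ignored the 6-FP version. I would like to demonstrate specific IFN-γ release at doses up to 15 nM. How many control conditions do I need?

Most people would start with one 6-FP condition and let it represent the whole range. However, dendritic cells take up tetramer, and at high concentrations even a control that was negative on coated plates can produce spots. One condition cannot show where that starts.

Pair every 5-OP-RU dilution with 6-FP, down to roughly 0.01 pM, in complete cocultures. Add tetramer-free cocultures as your baseline. Graph both series, and work where 6-FP is at baseline and the agonist response is still climbing. Only one clone underlies this warning, so determine your own cutoff.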